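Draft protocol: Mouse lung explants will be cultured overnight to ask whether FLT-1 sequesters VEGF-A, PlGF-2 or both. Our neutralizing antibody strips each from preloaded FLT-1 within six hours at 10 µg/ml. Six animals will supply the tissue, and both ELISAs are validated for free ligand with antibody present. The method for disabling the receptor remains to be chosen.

Comments: Antibody blockade would reveal bound material only to the extent that it sets that material loose. This misleads when an antibody frees one ligand and leaves another attached, because the second then seems never to have been held. It takes a resistant ligand to produce that error, and your antibody removes both from existing complexes at a dose and duration you can use in culture. Ordinary blockade is suitable.

1. Divide each animal's explants between antibody and isotype IgG, both at 10 µg/ml.
2. Incubate for six hours and collect the medium.
3. Measure both free ligands and compare treatments within animals.
4. Read a rise as support for sequestration, without assigning a pool size. Read a flat level as suggesting a small pool or rapid clearance.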